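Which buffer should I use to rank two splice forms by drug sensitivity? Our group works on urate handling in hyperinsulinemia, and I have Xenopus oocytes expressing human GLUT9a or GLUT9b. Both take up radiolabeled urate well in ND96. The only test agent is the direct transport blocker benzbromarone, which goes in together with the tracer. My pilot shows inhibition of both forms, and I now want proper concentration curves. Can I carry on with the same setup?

**Best answer:** Stay with ND96. The occasion for changing it is an experiment in which insulin must signal through the receptor that the oocyte itself supplies. There, as little as 2 mM K⁺ can suppress the apparent stimulation and alter which isoform looks more responsive, so people replace KCl with NaCl for treatment and uptake. You are applying only a blocker that acts on the transporter. No insulin response is being measured, so the standard inhibition assay is appropriate.

1. Express both splice forms in oocytes from the same frog for the same length of time. Keep water-injected oocytes from that batch for background.
2. Run a time course in ND96 at a fixed temperature, and choose an interval over which uptake is linear for both forms.
3. Prepare about eight benzbromarone concentrations, evenly spaced on a log scale around the range suggested by your pilot. Include a vehicle control, and hold solvent and urate concentrations constant.
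4. Add drug and tracer together to roughly ten healthy oocytes per condition. Treat the water-injected groups identically.
5. Stop uptake with rapid washes in ice-cold ND96, dissolve each oocyte separately, and count it.
6. Subtract the matching water-injected mean. Divide corrected uptake at each concentration by corrected vehicle uptake to obtain the fraction remaining, f.
7. Fit f = 1/[1 + (C/IC₅₀)ʰ], where C is drug concentration and h is the Hill slope. Allow a nonzero lower plateau if inhibition is clearly incomplete.
8. Repeat with at least three frogs, and compare log IC₅₀ values paired by frog.

Report each IC₅₀ with its confidence interval, along with uninhibited uptake, buffer, urate concentration and incubation time. If one splice form consistently has the lower IC₅₀, you can call it the more sensitive under those conditions.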